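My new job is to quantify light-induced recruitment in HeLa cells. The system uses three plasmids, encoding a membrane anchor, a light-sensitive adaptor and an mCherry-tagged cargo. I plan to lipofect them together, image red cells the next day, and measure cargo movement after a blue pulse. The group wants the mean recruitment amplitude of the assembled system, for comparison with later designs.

Red only confirms cargo. A cell without anchor or adaptor would lower my mean and make the design look weak. In routinely lipofected A549 cells, just half or so of expressers show all three plasmids, and extra DNA doesn't help. HeLa might differ, so I need a pilot.

I'll label the other plasmids with distinguishable colors that I can image without triggering the adaptor, unmix with single transfections, and set thresholds from mixtures omitting each plasmid. Then I'll divide triple-positive cells by red cells. Unless that share is high enough for comparing designs, I'll average recruitment over triple positives only.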